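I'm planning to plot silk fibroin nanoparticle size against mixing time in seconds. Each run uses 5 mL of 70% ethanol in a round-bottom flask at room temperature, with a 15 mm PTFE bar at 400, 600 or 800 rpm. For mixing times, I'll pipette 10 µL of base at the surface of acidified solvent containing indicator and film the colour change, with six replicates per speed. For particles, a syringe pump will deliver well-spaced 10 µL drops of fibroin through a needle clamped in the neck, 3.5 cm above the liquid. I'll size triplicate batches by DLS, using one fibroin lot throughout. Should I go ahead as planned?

We want the time on the horizontal axis to describe the mixing that a fibroin drop experiences. The flask, solvent volume, bar and speeds are shared between the two experiments, as is the 10 µL addition. One fibroin lot removes lot variation, well-spaced drops limit interaction between additions, and six films and three batches per speed are reasonable for seeing a trend. Fibroin will not diffuse like a small base, so we are measuring a bulk blending time, which is still a useful descriptor.

The deliveries differ, though. The base is pipetted at the surface, whereas the fibroin falls 3.5 cm. Taking the square root of 2gh, we get an impact speed of about 0.8 m/s. The tip of a 15 mm bar moves at about 0.31, 0.47 and 0.63 m/s at our three settings, so the drop arrives faster than the bar moves even at 800 rpm.

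Could surface tension absorb that impact? A 10 µL drop is about 2.7 mm across, and with a bath surface tension near 0.03 N/m we get a Weber number of roughly 60. Inertia dominates, so we expect a crater and penetration into a pool only about a centimetre deep. The falling drop gets a burst of mixing just as the fibroin begins to desolvate, while gently placed base must wait for the stirring to draw it down. We cannot count on a constant offset either, because the impact probably matters most at the slowest speed. That could distort the shape of our plot as well as its values in seconds.

As planned, we run a real risk of plotting size against mixing times the particles never experienced. We should deliver the base through the same pump and needle, clamped 3.5 cm above the same spot, checking that its drops are also about 10 µL, and then run the rest as planned.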